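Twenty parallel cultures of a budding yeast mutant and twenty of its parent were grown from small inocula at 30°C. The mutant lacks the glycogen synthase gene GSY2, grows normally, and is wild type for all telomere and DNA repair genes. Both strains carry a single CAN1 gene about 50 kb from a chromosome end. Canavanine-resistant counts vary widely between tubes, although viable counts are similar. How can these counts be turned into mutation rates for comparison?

First decide what kinds of division produce the mutants. If a fraction p of surviving divisions leaves the reporter single-stranded, making it h times as mutable, the average rate is the baseline multiplied by (1 − p) + ph, or 1 + p(h − 1). With partly defective telomere capping, this factor can be around four at 50 kb even when growth is normal. Here the defect is in glycogen storage and capping is intact. There is no added exposure from uncapping, so the usual derivation needs no positional term.

Let μ be the mutation rate per division. As the population grows from n cells to n + dn, about μ dn new mutations occur. If resistant cells grow as well as their neighbours, each leaves N/n descendants by the time the culture reaches its final size N. That interval therefore contributes μN dn/n resistant cells.

A typical culture has no mutants until it contains about 1/μ cells. Integrating from that size to N gives μN ln(Nμ) resistant cells. Dividing by N gives the frequency f = μ ln(Nμ), which rearranges to μ = f/ln(Nμ).

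Occasionally a mutation arrives much earlier and leaves a very large clone. This explains the scatter between tubes and is the reason to use medians.

1. Calculate N and f for each tube, correcting for dilution and plated volume.
2. Solve the equation numerically. As an arithmetic example, N = 10⁸ and f = 6 × 10⁻⁷ give μ of about 2 × 10⁻⁷, since ln(20) is about 3.
3. Rank the twenty rates for each strain and take the median.
4. Use the sixth and fifteenth values as an approximate 95% confidence interval.
5. Compare the medians and intervals, adding cultures if a difference of twofold or less matters.

The existing reporter is sufficient for this comparison.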